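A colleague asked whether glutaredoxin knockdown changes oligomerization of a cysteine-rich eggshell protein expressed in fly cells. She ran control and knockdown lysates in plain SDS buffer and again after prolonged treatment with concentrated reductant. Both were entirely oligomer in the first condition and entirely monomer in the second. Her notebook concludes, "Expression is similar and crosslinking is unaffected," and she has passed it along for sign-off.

The expression claim is reasonable if loading was equal, because the oligomers really did collapse. The crosslinking claim is unsupported. Subunits attached by a single bond and subunits attached by many would both produce exactly these lanes, so the comparison is uninformative.

She should examine the range between her two conditions, where weakly attached subunits ought to be released ahead of the rest. After capping free thiols with N-ethylmaleimide at lysis, she could try both lysates at 0, 1, 4, 10 and 30% β-mercaptoethanol, with matched protein and ten minutes at 98°C throughout. She should not assume that a standard 4% buffer finishes the job on this protein.

Each pair belongs in adjacent lanes, and the transfer must include the wells. The quantity to record is oligomer/(monomer + dimer + oligomer). If space is short, intermediate doses deserve it before replicates do. Once a dose gives a clear mixture in the control, she should repeat it on independent knockdowns. The approach has had little validation, so she should also check that any gap keeps its direction at other informative doses, and report it as a difference in reductant resistance.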